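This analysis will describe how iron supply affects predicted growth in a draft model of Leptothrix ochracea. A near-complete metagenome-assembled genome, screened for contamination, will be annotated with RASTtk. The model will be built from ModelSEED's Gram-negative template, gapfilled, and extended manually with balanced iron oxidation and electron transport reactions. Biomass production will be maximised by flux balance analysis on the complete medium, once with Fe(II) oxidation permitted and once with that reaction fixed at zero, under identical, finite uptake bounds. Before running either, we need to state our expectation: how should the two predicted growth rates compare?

Flux balance analysis finds the greatest biomass flux allowed by mass balance and reaction bounds. Every solution available with Fe(II) oxidation blocked remains available when it is permitted, because the solver can leave the reaction unused. The complete medium also offers every compound the model can transport, so organic substrates can supply energy in either run.

Some of those organic routes may have been gapfilled without supporting genes. They could raise both growth rates and alter the gap, but both runs share them, so they cannot reverse the order.

We therefore expect growth with Fe(II) oxidation permitted to be at least as high as growth with it blocked. It will be higher if the extra energy or reducing power relieves a limitation, for example by sparing organic carbon for biomass. It will be equal if growth is capped by something iron oxidation cannot relieve, such as an essential nutrient's uptake bound. A lower value would indicate a setup or solver error.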